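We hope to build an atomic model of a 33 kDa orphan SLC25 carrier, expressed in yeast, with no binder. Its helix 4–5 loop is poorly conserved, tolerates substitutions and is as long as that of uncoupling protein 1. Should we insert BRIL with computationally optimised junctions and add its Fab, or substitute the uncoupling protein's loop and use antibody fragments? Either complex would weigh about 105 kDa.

Best answer. Equal mass doesn't make these equivalent, because both ask an added body to report where the carrier is. Such a body reports accurately only if it holds a fixed position. Otherwise each image places the target slightly differently, and detail averages away.

BRIL's junctions can bend despite optimisation, probably enough to leave you with helices that you can't assign a sequence to. Take the second route, which can reach side-chain resolution. It has been shown for just one carrier, so run a pilot.

Superpose the published complex of uncoupling protein 1 and its loop-binding nanobody on your model. Swap the whole epitope segment, roughly 20 residues, keeping helical register and adding no linkers. Mutate nearby supporting positions to match the donor.

Next, copy the Fab-contacting framework residues of TC-Nb4 into the nanobody, sparing its antigen contacts, so that it binds the universal Fab, NabFab. Assemble these with the anti-Fab elbow nanobody and confirm coelution of all four. Compare expression with wild type, and judge the pilot by detail in the carrier's helices.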